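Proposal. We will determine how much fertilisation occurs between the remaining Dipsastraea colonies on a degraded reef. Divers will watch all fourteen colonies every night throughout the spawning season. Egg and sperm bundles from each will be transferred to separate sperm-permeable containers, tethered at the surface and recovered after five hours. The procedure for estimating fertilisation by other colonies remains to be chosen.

Review. Missing the spawning night is the usual objection, but your nightly watch covers that.

The harder matter is that the containers accumulate a product without recording where it came from. Attributing it all to one source overstates that source, most severely when it is scarce. Polymer grafting onto cellulose is overestimated in this way when loose particles, trapped in the product, are measured as attached chains.

Here each bundle brings parental sperm, and any selfed embryos would pass for crosses. You might conclude that the survivors still interbreed when they don't.

Subtracting sealed controls would not secure the claim. In Platygyra, low fertilisation can be wholly selfing while those controls are negative, probably because self-compatibility varies among colonies and rises as gametes age. Whether your coral does likewise needs testing by offspring genotype. Please score containers and same-colony controls at three and six hours, and budget for typing larvae and all fourteen adults at several hundred SNPs, with mothers as candidate fathers. Multiply fertilisation by the outcrossed fraction. If none of n larvae is outcrossed, give roughly 3/n as that fraction's 95% upper limit, which is optimistic with few mothers.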